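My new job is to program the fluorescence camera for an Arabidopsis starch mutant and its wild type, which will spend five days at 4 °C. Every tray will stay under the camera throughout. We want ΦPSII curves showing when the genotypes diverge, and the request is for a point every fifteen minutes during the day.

Each point costs the same leaves another saturating pulse, so I need to ask what they can tolerate. Measuring more often than hourly reportedly causes substantial inhibition in chilled Arabidopsis. That is only a preliminary observation, with no known cause, but I could end up dating a divergence that my camera helped create.

Would I spot it in the curves? I can't count on that, since the affected traits aren't established. I need extra plants of both genotypes, equally cold and equally lit, that escape all daytime pulses and dark periods. An earlier run won't serve, because Fv/Fm and ΦPSII shift between runs even in the same chamber.

I'll collect predawn Fv/Fm, final ΦPSII and growth from both sets and compare them within each genotype. If the tracked plants lag behind, I'll try a longer gap and repeat the test.

So I'm programming hourly readings, with the spared set alongside. Quarter-hour sampling waits until it has shown no cost in a test of its own.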